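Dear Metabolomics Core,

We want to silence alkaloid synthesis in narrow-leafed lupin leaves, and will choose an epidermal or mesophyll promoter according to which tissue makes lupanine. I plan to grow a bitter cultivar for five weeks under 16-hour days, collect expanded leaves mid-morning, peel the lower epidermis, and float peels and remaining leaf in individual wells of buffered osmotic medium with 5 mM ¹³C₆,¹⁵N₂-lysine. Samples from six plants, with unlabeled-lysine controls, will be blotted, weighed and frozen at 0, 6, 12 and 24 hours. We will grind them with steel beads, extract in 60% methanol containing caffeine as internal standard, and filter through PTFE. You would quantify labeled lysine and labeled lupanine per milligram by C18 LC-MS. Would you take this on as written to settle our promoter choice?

The mass spectrometer will tell us how much labeled lupanine is in each piece of tissue, so we need to work out which cells could have put it there. Stored alkaloid is not a serious confusion, because it is unlabeled, and the time-zero and unlabeled controls define its natural isotope peaks. Separate wells prevent transport between peel and remainder after labeling begins. Lysine retains poorly on C18, making its measurement vulnerable to suppression, but it should still provide a rough check on uptake.

Now suppose the mesophyll makes no lupanine at all. What would the remaining leaf show? It still carries its entire upper epidermis, along with the veins, and its stripped surface admits lysine readily. It could therefore make plenty of labeled lupanine, which we would be tempted to credit to mesophyll. Both samples contain epidermis.

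Expressing results per milligram might rescue us if the peels stayed fully active, since mesophyll would dilute the remainder's signal. A strong excess in peels would indeed support epidermal synthesis. However, peeling tears cells and separates the survivors from their photosynthetic supply, while the upper epidermis remains intact and supported. Osmotic medium cannot repair that, and labeled lysine can soak into dead peels. Weak peels with an active remainder would thus fit either mesophyll synthesis or purely epidermal synthesis, and those call for opposite promoters. Extra time points cannot separate them.

I would take this on with two changes, because I am confident the present comparison risks a false mesophyll assignment. First, add a labeling sample of isolated, viable mesophyll cells, checked microscopically for freedom from epidermis and veins. Second, because isolation can also stop synthesis, measure transcripts for lysine decarboxylase, the pathway's entry enzyme, in immediately frozen peels and mesophyll dissected from frozen sections. If labeling and expression point to the same tissue, we can choose the promoter with reasonable confidence and little risk of mistaking injury for inactivity.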